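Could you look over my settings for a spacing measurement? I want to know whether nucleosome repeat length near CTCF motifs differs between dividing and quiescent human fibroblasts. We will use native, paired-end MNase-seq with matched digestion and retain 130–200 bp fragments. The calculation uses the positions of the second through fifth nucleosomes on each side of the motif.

Your settings suit this measurement. The usual window can mislead at the motif itself, where CTCF sites can yield fragments long enough to count as nucleosomes. Labs' findings conflict over what protects that DNA, so anyone interpreting the center should check it with histone and CTCF ChIP. Your calculation starts at the second nucleosome, well beyond those fragments' reach.

Locate midpoint peaks two through five on each side, regress distance from the motif on nucleosome number, and compare the slopes across replicates. Go ahead with 130–200 bp.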